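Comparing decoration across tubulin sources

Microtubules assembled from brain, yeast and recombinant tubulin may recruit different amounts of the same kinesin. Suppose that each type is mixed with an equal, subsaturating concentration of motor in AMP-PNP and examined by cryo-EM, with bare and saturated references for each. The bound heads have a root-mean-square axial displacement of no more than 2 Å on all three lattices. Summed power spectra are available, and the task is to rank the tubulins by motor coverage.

The 80 Å layer line is an appropriate measure for this comparison. It becomes unreliable when samples differ in how firmly their heads are positioned, because disorder then imitates vacant sites. The approximate intensity penalty is exp(−4π²σ²/80²), with σ the axial displacement in ångströms. At 2 Å, the loss is under 3 percent, which shifts an occupancy estimate by only about 1 percent. Mobility therefore cannot explain an appreciable difference among these specimens.

Proceed with the standard analysis. Make sure that each sample and its references contain intact filaments with matching protofilament number, similar defocus and equal segment counts. Integrate the line above its local background to obtain I, and check that the bare signal is small. Calculate coverage as approximately √(I/I_saturated), using the saturated reference for the same tubulin.

Rank the three values, obtaining confidence intervals by resampling whole micrographs. A clearly lower value can be taken at face value: that lattice carries fewer motors under these conditions.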